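An immunologist used to pigs would assume that half an hour captures the burst of oxidants from stimulated white blood cells. In horse blood, however, the signal can take nearly an hour to peak, for unknown reasons that may include protocol differences. A short recording makes a late response look feeble.

A microbiologist might similarly expect antibiotic-resistant E. coli colonies within two days. On sulfonamides, resistant mutants grow so slowly that plates need about a week, and an earlier inspection suggests that none exist. In each case, a familiar schedule is imposed on something that keeps different time.

**Exercise**

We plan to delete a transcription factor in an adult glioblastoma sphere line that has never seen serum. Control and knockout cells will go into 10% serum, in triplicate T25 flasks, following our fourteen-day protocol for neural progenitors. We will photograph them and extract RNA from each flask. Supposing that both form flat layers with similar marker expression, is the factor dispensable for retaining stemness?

**Solution**

That would not follow. The stopping day comes from another cell type, and anything that takes longer will be entered as absent. Fourteen days corresponds to the half-hour recording, and any control cells able to rebuild spheres correspond to the still invisible colonies. Missing them would understate the factor's role.

In some H3K27M glioma lines, controls flatten and die back for two to three weeks before regrowing spheres, while knockouts fail to. For an adult line this is only a suspicion, so pilot the controls. Seed a million cells per T25, retain floating cells when feeding, and image weekly. Keep both genotypes in serum for at least four to five weeks, letting the pilot set the day for counting spheres. If controls produce none after a few months, this readout is uninformative. If spheres return, extract their RNA apart from that of the attached layer, where controls may silence the factor and mimic knockouts.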